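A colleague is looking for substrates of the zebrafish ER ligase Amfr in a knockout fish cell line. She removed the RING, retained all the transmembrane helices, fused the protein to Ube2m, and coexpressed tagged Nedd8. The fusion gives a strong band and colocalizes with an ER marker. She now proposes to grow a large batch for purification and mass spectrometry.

Neither check shows that the fusion transfers Nedd8. With its membrane helices retained, it could be abundant and nearly inactive. Before scaling up, she should also fuse Ube2m to the CUE domain alone and to CUE through G2BR, since such soluble pieces can label even membrane-anchored substrates. She should compare all three with unfused Amfr, advancing only those that both increase total Nedd8 conjugates and modify a known substrate. The best boundaries may differ between species, so those two blots should determine her choice.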